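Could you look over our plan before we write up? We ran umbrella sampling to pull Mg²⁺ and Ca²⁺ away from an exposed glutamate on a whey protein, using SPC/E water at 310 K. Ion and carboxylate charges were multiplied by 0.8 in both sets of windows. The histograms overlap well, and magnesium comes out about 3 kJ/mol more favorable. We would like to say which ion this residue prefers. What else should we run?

Run each ion with acetate through your umbrella protocol. A shared factor of 0.8 can describe magnesium acceptably while underbinding calcium, creating a gap as large as yours despite good overlap.

Start at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the partner likewise and keeping each box neutral. Adjust until each standard binding free energy falls within its experimental range. Then repeat the glutamate windows, and claim a preference only if it clearly exceeds acetate's. Report both results, since 0.85 has not been validated against protein affinities.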